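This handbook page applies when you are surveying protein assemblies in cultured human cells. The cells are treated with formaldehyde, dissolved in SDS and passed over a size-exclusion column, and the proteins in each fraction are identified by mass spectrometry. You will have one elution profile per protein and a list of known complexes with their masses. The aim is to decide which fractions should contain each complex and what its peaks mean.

Establish that crosslinking worked in a complex's compartment before assigning fractions from its assembled mass. Only covalently joined subunits stay together in SDS.

1. Sort targets by location, and flag those in or facing the mitochondrial matrix. Even after 6% formaldehyde for 30 minutes, expect monomers for the small mitoribosomal subunit and most of Complex I. Cytosolic complexes and many membrane complexes, including mitochondrial MICOS, can survive the same treatment.

2. Titrate formaldehyde by immunoblot, including a known complex from every compartment you need. This matters most. Aim for tubulin mostly above dimer size and GAPDH mostly at or below tetramer size, but remember that these two describe only the cytosol.

3. Extract in 4% SDS at 37 °C or below, and run in 0.2% SDS. Heat undoes the links, so save the 95 °C reversal for the collected fractions.

4. Calibrate in that running buffer, because unfolding changes apparent size. A 1,000 Å column covers roughly 8 kDa to 2 MDa.

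5. Calculate apparent mass divided by monomer mass for each peak. Values near one across a complex suggest that it came apart. Omit void peaks and values of about two or less from interaction prediction, since neither reliably indicates a defined assembly.

6. Take the median pairwise Pearson correlation of subunit profiles, and read it alongside peak position. Free proteins of similar size also travel together.

7. Run a native separation. A complex that is whole there but monomeric after fixation and SDS probably received too few links, so use its native data. Other concentrations or NHS-diazirine reagents may be tried, although rescue is untested.

The evidence for a general matrix problem is narrow, and whether reagent access or chemistry is responsible is unknown. Repeat these checks for isolated mitochondria or another crosslinker.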